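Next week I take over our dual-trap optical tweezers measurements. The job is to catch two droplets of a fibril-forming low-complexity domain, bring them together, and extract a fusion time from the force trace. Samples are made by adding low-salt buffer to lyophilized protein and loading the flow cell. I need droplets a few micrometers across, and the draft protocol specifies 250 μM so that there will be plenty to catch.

The traps can arrange a meeting, but they cannot make arrested droplets flow. That makes the loading concentration my first concern. A domain this sticky, dissolved at high concentration, may stop growing at submicrometer size, and pairs can sit in contact for minutes without merging. I only need two good droplets at a time, so abundance buys me little.

Before using the instrument, I will locate the most dilute preparation that shows droplets, then make two, four and eight times that concentration. I expect any workable band to be tight and toward the low end. Every tube must finish at the same pH, or acid carried over from purification will vary along with protein.

I will load each at a set time after dissolving, size the droplets, and bring several pairs together for a fixed hold. The winning condition will give trappable droplets with the greatest proportion of pairs becoming single spheres. I will confirm this on the camera, because adhesion can also produce a force signal.

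If I do try 250 μM and it looks almost transparent, I must resist adding powder. Very small droplets can scatter little even far beyond saturation. Instead I will cut it one to one with matching buffer and observe for several minutes. It could become milkier and yield larger targets, though I may have to go lower before they fuse.

A fallback is 20 ng/μL yeast RNA, provided we can accept fusion times for a protein–RNA mixture. Alongside the trapping, I will run thioflavin T on the same preparation and use only traces from the lag period. That assay and the response to dilution will also inform whether stubborn pairs deserve to be called aggregates.

Little evidence shows how widely this behavior applies, so the pair tests must settle it for our domain. I will redo them after changes in construct, preparation, salt or pH.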